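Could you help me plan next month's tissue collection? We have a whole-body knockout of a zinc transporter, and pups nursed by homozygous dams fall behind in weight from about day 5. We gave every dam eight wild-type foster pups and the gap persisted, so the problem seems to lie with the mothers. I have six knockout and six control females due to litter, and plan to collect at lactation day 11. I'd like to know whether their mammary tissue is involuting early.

The usual plan is to take the inguinal #4 gland and let it speak for the animal, but that can give you a false negative. Your pups grow on the output of five gland pairs, which develop under different signals and can regress independently. The thoracic #3 glands can be involuting while the same dam's #4 glands have normal markers. Make both your primary samples.

1. From birth, record pup deaths and which teats are suckled. At dissection, inspect and photograph all five pairs before removing any.
2. Collect and weigh #3 and #4 from all twelve dams, plus any abnormal gland and its control counterpart. Never pool or substitute positions. Keep small or unsuckled glands, since they may hold your answer.
3. At each position, fix the left gland and snap-freeze the right. If the sides look different, divide each between both treatments. Before freezing, trim muscle from #3 and remove the lymph node from #4.
4. Measure alveolar abundance, nuclei per area, pSTAT3, pSTAT5, cleaved caspase-3 and β-casein at both positions.
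5. Compare genotypes within each position, with the dam as the replicate. Before claiming a regional effect, test whether each dam's #3 minus #4 difference depends on genotype.

Call it involution where alveolar loss comes with raised pSTAT3, more cell death and reduced pSTAT5. Strong β-casein staining does not show that the pups get enough milk.

If #3 has regressed, check your suckling records, because an abandoned gland involutes locally and pup loss could be cause or consequence. Examine #3 in virgin and late-pregnant females too, in case it never developed properly. If both positions are normal, turn to milk composition, ejection and maternal care.

Evidence for this regional split is thin, and its frequency and mechanism are unknown. Your paired samples will show whether it applies to your line.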